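To test antibiotics against biofilm, people implant colonized catheter pieces under rodent skin. I read that intact tubes can make an active drug look useless, probably because tissue plugs them and keeps it out. Splitting them lengthwise exposes the bacteria. So a negative result may describe the enclosure more than its occupants.

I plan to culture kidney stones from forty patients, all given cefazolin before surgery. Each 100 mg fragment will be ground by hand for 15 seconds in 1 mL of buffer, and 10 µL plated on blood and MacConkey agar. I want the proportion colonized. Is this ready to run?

My organisms are enclosed too, and whatever stays enclosed escapes the test. Coarse grit is my plugged tube, although I need cells to come out, alive. Antibiotics may leave few survivors, and one colony represents 100 CFU/mL, so modest trapping would probably make colonized stones read as sterile.

It isn't ready. Positive stones can sit near the detection limit, and brief grinding may miss roughly a quarter, on limited evidence. A single short bead beating appears to free more organisms than it kills. I'll put each fragment in a reinforced tube with metal beads and 1 mL of buffer, beat once for 15 seconds at about 8,000 rpm, and identify even sparse growth after 48–72 hours.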